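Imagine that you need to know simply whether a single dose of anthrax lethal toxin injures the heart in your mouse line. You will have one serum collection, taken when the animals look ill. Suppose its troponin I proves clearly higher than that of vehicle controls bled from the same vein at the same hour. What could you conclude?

Think about when a late sample misleads us. Some mice given this toxin have high cardiac markers while they appear well, yet can have normal values by the time they are sick, even with damaged hearts. That decline is not consistent across laboratories. So anyone hoping to interpret a normal late value needs to check their model's timing, with bleeds at around 24 and 48 h.

Now look at our case. The late value is raised. An earlier peak, had we missed one, could only add to the evidence. Troponin I is specific to the heart, the blood comes from a vein, and the controls share both the hour and the technique, so the collection itself does not explain the difference.

We were not asked when injury began or how high the marker went. We were asked whether injury occurred, and additional groups of mice are unnecessary for that. Make the usual comparison with controls and report that the heart was injured.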